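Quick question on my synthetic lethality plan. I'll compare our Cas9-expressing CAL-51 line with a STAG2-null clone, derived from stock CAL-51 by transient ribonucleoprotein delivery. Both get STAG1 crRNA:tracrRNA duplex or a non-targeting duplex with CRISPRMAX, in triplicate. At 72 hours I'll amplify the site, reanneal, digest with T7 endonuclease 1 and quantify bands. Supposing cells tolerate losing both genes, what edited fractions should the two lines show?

The idea is that, if losing both genes is tolerated, STAG1-edited cells persist in both backgrounds, whereas synthetic lethality would deplete them from the STAG2-null culture. That requires both lines to be edited comparably in the first place.

My first thought is that a single clone might transfect or edit less well than the parental population, which would look like depletion. Ordinarily that could shift the numbers moderately, and a guide against a neutral locus would measure it. But following what each line actually receives, the difference here is far larger. A crRNA:tracrRNA duplex only guides Cas9 and cannot cut anything alone. Your Cas9-expressing line supplies the enzyme. The STAG2-null clone came from stock CAL-51, and its Cas9 arrived as a protein that was degraded and diluted away within days, long before the clone was expanded. CRISPRMAX is just the delivery reagent, so that clone gets a guide with no nuclease.

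The non-targeting duplex won't reveal this, because it should give no cleavage in either line. Triplicates would simply reproduce the difference, and it would look like convincing synthetic lethality.

I would deliver preassembled Cas9 ribonucleoprotein to both stock CAL-51 and the clone, or make the STAG2 knockout in the Cas9-expressing line. Include the neutral-locus guide, and sample both early and at a week or more, since 72 hours may be too soon for STAG1 protein to decay and the cells to drop out. With those changes, tolerance would show as similar, stable STAG1 editing relative to the neutral locus.

As planned, expect appreciable editing in the Cas9-expressing line, perhaps tens of percent as a rough guide, and essentially zero in the STAG2-null clone, whether or not cells tolerate losing both genes.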